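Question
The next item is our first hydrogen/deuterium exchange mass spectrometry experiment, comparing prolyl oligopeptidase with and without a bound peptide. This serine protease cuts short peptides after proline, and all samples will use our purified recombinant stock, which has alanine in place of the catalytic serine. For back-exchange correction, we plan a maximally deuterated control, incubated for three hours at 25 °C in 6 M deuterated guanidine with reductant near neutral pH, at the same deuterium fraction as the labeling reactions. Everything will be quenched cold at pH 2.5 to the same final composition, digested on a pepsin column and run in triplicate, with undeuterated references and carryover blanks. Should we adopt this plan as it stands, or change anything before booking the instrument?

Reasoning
Three hours near neutral pH is a long time to leave a protease, so I first wonder whether the control could digest itself. But this stock lacks its catalytic serine, the enzyme is known to favor short peptides, and 6 M guanidine should unfold it. A trace contaminating protease would also fare badly there. I can drop that worry.

What else does the guanidine do? It carries exchangeable hydrogens, which would dilute the label at that concentration, but ours is deuterated and the deuterium fraction is matched. It also affects pepsin digestion and could alter back-exchange, yet every sample reaches the same final quench composition. Carbamylation would be a concern with urea, which generates cyanate, whereas guanidine does not. The reductant should keep exposed cysteines from crosslinking, and I expect little deamidation in three hours at 25 °C.

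Is the incubation long enough, then? Unprotected amides exchange in seconds or less near neutral pH, so three hours leaves a wide margin for residual structure. An exceptionally stable core could resist, but nothing here suggests one. The correction also applies equally to the bound and free states, so a slight shortfall would rescale a difference without creating one.

That leaves the mutation and the ligand. An active enzyme could consume the peptide during labeling, leaving me with a changing mixture of states. Replacing the serine with alanine typically slows serine proteases by many orders of magnitude while preserving the binding site, so the construct already deals with that. It might shift the protein's dynamics somewhat, but both states and the control use the same stock, and the comparison holds for that construct. The ligand will also reach the pepsin column and mass spectrometer, though one short peptide should obscure little of the map of such a large protein. Material lingering on the column could mimic protection in the next run, and the blanks are there to reveal it.

None of these objections survives the details of the design, and I am fairly confident in it. We should adopt the plan as it stands and book the instrument.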